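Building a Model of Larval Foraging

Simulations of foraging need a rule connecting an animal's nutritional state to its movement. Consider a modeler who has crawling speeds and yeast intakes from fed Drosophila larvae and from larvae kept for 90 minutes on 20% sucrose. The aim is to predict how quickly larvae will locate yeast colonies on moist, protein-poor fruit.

Fitting speed directly to protein status would build a thirst response into the model. Concentrated sucrose approximately doubles drinking, and the accompanying fast crawling subsides with water alone. Larvae on moist fruit might never show it.

Before fitting, allow treated larvae 15 minutes on water and measure them beside fed and continuously treated animals. Only the speed difference that survives rehydration is a candidate for the protein term, and little should be expected. Check yeast intake by its own rescue and fit it separately, since appetite does not identify what drives movement.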